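A preparation goes on changing for as long as its reactive ingredients remain together and unrestrained.

Respiratory syncytial virus used as antigen carries a surface protein, F, that spontaneously and irreversibly refolds. After a few days of refrigeration, an antibody recognising all F still binds, while one specific for the original shape finds little.

Likewise, when a DNA copying reaction is cooled so that leftover primers can be digested, the polymerase keeps working. It extends paired primers into duplexes that resist digestion, unless it is removed first. In both cases, time changes the form of material that is still present.

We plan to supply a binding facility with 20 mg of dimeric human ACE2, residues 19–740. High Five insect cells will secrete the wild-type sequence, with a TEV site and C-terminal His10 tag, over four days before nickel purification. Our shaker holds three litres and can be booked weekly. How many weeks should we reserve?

The schedule depends on how much protein is still tagged at harvest. ACE2, a zinc carboxypeptidase, remains active like the polymerase, and its tag, like F's original shape, can vanish while total protein looks healthy. In Sf9 cells, it is secreted normally but binds nickel poorly, probably having trimmed its own tag. Suspect the same in High Five cells, where repeated batches might yield very little.

Unlike the polymerase, this enzyme is the product and cannot be removed. Binding work needs no catalysis, so block its pocket with T371W. In Sf9 this gives about 10 mg/L, against 1 mg/L or less for wild type protected with EDTA. Before booking, blot pilot supernatants of both versions with anti-ACE2 and anti-His, looking for a weak His signal relative to ACE2. If the mutant keeps its tag and matches the Sf9 yield, reserve one run and a spare.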